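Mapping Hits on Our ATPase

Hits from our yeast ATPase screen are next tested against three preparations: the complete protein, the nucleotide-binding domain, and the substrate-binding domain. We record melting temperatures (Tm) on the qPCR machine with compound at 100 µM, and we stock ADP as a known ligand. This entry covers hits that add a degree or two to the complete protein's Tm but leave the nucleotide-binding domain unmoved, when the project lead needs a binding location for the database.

Run 100 µM CHAPS on all three preparations, and leave the location blank until a second technique shows saturable binding. A detergent can give a small shift that depends on a hydrophobic domain, so losing the shift on truncation is insufficient.

1. Plate each protein at about 7.5 µM with vehicle, hit, ADP, or CHAPS. Keep buffer and DMSO uniform because both affect Tm. At 100 µM, CHAPS matches the hit and is well short of forming micelles.

2. Add wells containing hit plus saturating ADP. A shift beyond ADP alone suggests an interaction away from the nucleotide pocket, though it says nothing firm about specificity.

3. Compute ΔTm = Tm(treated) − Tm(matched reference), with replicate uncertainty, and compare hit and CHAPS for each preparation. If they track together, melting cannot establish a site. Record the sign and size of the CHAPS shift, because detergents can lower Tm too. Other groups' results are mixed, so verify how this control behaves with your preparations.

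4. Test for saturation by surface plasmon resonance, because even nonspecific melting shifts can grow with dose. Use a twofold series from about 200 µM, if soluble, and run ADP to confirm that the surface is active. Fit responses to R = Rmax × C/(Kd + C), with C as concentration. One site allows at most the immobilized response times the molecular weight ratio, so 3,500 response units of a 70,000 Da protein allow 20 units for a 400 Da hit.

5. Check stoichiometry by isothermal titration calorimetry, removing dilution heats because they can resemble binding. Featureless heats are inconclusive for weak binders.

6. Enter a domain only if binding saturates, stoichiometry is plausible, and the constructs agree. For unsaturated, CHAPS-like hits, enter "domain-dependent interaction, no evidence of a specific site over the tested range." Keep their activity data, since they may still inhibit.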